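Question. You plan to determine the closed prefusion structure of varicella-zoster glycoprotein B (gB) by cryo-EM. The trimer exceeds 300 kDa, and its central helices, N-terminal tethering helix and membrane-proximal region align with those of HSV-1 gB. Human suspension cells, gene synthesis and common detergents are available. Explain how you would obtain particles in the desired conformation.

Model answer. Particle size often limits cryo-EM, but this trimer is amply large.

The harder task is to disfavour one state without harming another. Where two activities rely on one element, an attack on either tends to hit both. Thus a mutation that stops the gene regulator YAP from binding TEAD also weakens its association with a second partner, SRF, making TEAD seem necessary where it is not.

In HSV-1 gB, the postfusion and closed states are like those two partners, since both rely on a straight central helix. Prolines such as H516P probably penalise both, and they trap an open, primed intermediate. The varicella protein may respond similarly, giving a map wrongly taken for the closed state.

I would therefore begin with full-length wild type, retaining the tethering helix and membrane-proximal region, and extract in DDM/CHS at pH 8. This leaves HSV-1 gB about 80% closed. To learn whether that carries over, I would subclassify in three dimensions and count particles with straight helices and sealed apexes. If there were too few, I would test a proline-free disulfide modelled on S392C/A527C, which closes HSV-1 gB uniformly, and compare its map with wild type.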